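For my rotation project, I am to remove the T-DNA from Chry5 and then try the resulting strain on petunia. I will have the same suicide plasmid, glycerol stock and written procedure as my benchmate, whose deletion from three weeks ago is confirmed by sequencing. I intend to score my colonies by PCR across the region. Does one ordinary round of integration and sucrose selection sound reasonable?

Yes, it does. Chry5 T-DNA is a target where suicide donors can fail to give detectable crossovers, and good controls with no integrants would justify a replicating donor with selectable color markers. Your benchmate's deletion, however, shows that your exact setup produces recombinants that can be recovered.

Select transformants, confirm integration by junction PCR, and let positive clones grow without antibiotic before spreading them on sucrose. Screen survivors using primers beyond the arms, then verify by sequencing and a gall test against the parent. Follow the existing procedure unchanged.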